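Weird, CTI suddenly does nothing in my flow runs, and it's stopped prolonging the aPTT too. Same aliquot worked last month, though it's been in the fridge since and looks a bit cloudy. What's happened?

Your CTI aliquot has most likely gone off in the fridge. Cloudiness suggests aggregated protein or microbial growth, and losing activity in both assays points to the inhibitor itself. Discard it, since spinning or filtering won't restore the activity.

Thaw an untouched aliquot or reconstitute a new vial, and test it before your next donor. Run an aPTT on normal plasma with buffer alone and with fresh CTI at your usual concentration (around 50 µg/mL is typical), adding it before the activator. If last month's prolongation returns, you have your answer.

If fresh CTI fails too, check the dilution and whether the aPTT reagent has changed, as a strong activator can overwhelm it. If both are as before, try another lot.

From now on, freeze single-use aliquots at minus 20°C or below, following the datasheet, and thaw one on the day. For flow work, put it in the collection tube so it's present from the draw. Also flag any runs since the aliquot last demonstrably worked, because contact activation may not have been blocked in those.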